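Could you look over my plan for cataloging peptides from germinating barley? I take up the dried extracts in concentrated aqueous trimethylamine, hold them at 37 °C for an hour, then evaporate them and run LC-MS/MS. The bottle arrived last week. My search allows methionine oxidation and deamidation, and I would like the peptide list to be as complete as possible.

Add a variable N-terminal modification of +12.000 Da, or your search could miss peptides. Even new trimethylamine can carry formaldehyde, which condenses with N-termini. Triethylamine and tripropylamine likewise bring aldehydes that add 26 and 40 Da.

For future extracts, first add n-propylamine to the base solution at 7–9 mol% of the trimethylamine. Let it capture the aldehyde for 20 minutes at room temperature before adding sample. Few peptides have been tested, so split one extract among untreated base, pretreated base and no base. Only the first should show adducts.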